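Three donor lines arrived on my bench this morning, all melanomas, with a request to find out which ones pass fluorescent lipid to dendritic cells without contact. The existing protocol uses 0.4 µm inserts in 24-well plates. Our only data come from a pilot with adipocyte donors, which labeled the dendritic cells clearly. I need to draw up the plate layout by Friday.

The pilot stands, but adipocytes release plenty of fatty acid that can cross small pores on albumin. A melanoma line might export its lipid in microvesicles or droplets too big to follow, and I would wrongly score it negative.

Each line therefore needs four conditions: inserts, unfiltered conditioned medium, that medium after 0.4 µm filtration, and the last donor wash. Cell ratios must match throughout.

The unfiltered condition is the one to protect. After labeling and washing, donors get about 24 hours in medium without probe. I'll spin it just once, for five minutes at 300 × g, keep the fatty top layer, check for stray donors, and add 500 µL per well immediately. Confocal imaging follows at 6 and 24 hours.

With background removed, 1 − (filtered / unfiltered) gives me the fraction of signal lost. Filtering albumin-bound probe by itself will reveal simple sticking.

A line that works only through unfiltered medium still counts as contact-independent. There is little proof that size causes this pattern, so I'll leave the carrier unnamed until I've isolated and seen it.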